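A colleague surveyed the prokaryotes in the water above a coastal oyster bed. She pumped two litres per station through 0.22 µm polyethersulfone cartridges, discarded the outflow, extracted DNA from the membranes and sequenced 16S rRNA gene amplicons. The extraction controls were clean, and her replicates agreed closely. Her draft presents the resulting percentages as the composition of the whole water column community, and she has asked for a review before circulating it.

The percentages describe the retained cells. Expect roughly a tenth of the prokaryotes to have left in the outflow. These are smaller than average and tend to be enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea, so the loss probably distorts proportions more than the list of taxa. Replicates share this bias. Because passage varies, she should resample and divide filtrate cell counts by whole-water counts. She should then collect the filtrate's cells on 0.1 µm membranes and sequence them too, weighting the two fractions by cell abundance for an approximate combined profile.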